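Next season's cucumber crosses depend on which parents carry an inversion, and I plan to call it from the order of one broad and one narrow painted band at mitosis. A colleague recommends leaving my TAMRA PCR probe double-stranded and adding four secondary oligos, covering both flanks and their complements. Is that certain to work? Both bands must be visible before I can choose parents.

Expect brighter bands. On cucumber mitotic chromosomes, four secondaries outshine two, reveal more detail where coverage is sparse, and roughly equal single-stranded probes with two. Annealing between complements does not cancel that gain. It cannot guarantee your narrow band, because detection reaches down to about 4 kb and regions without probe oligos stay dark. Design that band comfortably larger and well covered. Then denature the double-stranded probe with all four secondaries, labelled at both ends, hybridize overnight at 37 °C, and choose parents from the band order.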